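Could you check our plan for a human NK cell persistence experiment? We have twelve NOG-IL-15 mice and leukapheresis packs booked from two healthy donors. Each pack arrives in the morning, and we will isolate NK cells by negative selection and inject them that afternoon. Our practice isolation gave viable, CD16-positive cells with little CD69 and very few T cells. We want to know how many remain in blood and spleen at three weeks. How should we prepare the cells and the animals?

Go ahead with same-day isolation and injection.

NK cells need extra preparation when they have been expanded on feeders with cytokines such as IL-15 and IL-21. They leave those cultures highly activated and can make irradiated IL-15 transgenic mice lose weight within 24–48 hours, so they are given two to four final days without cytokines. Yours go from the donor's pack to the mouse without stimulation, and their low CD69 fits that history. There is no culture-induced activation to wear off, and holding them in plain medium would only cost you cells.

1. Irradiate the mice four days before the packs arrive. That interval is workable, although not a proven optimum. Start at 0.9 Gy, because this strain tolerates 1.5 Gy poorly.
2. Assign six mice to each donor, balancing sex and starting weight.
3. Isolate the NK cells promptly, keeping the donors separate. Record viability, CD56, CD16 and CD69. Check CD3 as well, since contaminating T cells can cause graft-versus-host disease later.
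4. Wash the cells and resuspend them in sterile injection buffer, making sure there are no clumps.
5. Weigh each mouse and give ten million cells intravenously as a single dose. If the yield falls short, use the same lower dose throughout so that the donors remain comparable.
6. Weigh and inspect the animals daily, following your approved humane endpoints. Irradiation can affect their condition whatever cells they receive.
7. At three weeks, count human CD45⁺CD56⁺ cells in blood and spleen. Include CD3 to exclude T cells and counting beads to obtain absolute numbers.

The mice supply human IL-15, so you need no cytokine injections. Report each donor separately, as persistence can differ between them.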